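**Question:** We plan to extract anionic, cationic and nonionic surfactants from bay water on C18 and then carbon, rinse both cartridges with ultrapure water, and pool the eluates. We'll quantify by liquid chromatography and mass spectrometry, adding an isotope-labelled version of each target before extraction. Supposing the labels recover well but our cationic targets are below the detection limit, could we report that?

**Best answer:** Most people would worry about sea salt fouling the instrument, but your rinse deals with that.

What catches my eye is the merging of partly separated fractions, since one constituent of a mixture can hide another from a test calibrated on pure standards. In dye colorimetry, anionics mask cationics, probably by pairing with them, and cationics inflate nonionics. There you would assay each eluate for all three classes and add the results afterwards.

Those interferences need a colour-forming reagent, however, and you are detecting by mass. Any suppression in the ion source would also affect the labels, so their good recovery shows that your targets could have been seen.

Pool as planned, quantify against the labels, and report those compounds as below your stated detection limit.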